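Have you ever wondered how a good drug fails a test? Antibiotics can look useless against bacteria inside catheter pieces implanted under rodent skin. Tissue plugs the tubes and probably keeps the drug out, so it is wise to split them lengthwise first.

Similarly, water-dissolved dorsomorphin, a signaling inhibitor, reportedly disturbs zebrafish development much less when embryos keep their egg envelopes. The envelope probably obstructs it, though that is untested. In both cases, poor delivery could pass for a weak response. Now to your project.

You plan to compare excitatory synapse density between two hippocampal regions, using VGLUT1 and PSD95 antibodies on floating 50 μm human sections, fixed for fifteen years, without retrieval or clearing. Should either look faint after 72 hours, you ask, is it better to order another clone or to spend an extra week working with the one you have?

Your targets also lie behind something that the reagent must cross. Fixed tissue is your plug or envelope, and antibody your drug. Slow entry or depletion probably leaves deep synapses unlabeled, so you could underestimate density and discard a usable clone. Unlike an envelope, though, your obstacle is the specimen itself and cannot be peeled off.

Take the extra week, because fresh antibody often rescues such staining. Begin with 18–24 hours of ultraviolet exposure to lower autofluorescence. Incubate in primary at 1:250 for 72 hours at 4 °C, then replace it with a new preparation for another 72 before adding secondary. If you move to 100 μm, use three primary rounds and two secondary. Look for even labeling through a confocal stack, and order another clone only if three rounds fail.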